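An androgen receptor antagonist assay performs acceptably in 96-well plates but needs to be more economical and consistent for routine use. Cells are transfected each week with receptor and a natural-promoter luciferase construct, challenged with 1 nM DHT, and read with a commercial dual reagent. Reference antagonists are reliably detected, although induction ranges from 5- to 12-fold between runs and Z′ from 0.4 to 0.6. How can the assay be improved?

The biggest gain will come from eliminating weekly transfection, the likeliest source of variation. For routine use, I would move to a stable line carrying AR and a tandem ARE reporter, which usually gives a larger window than a natural promoter.

1. Obtain or build the line. AR-EcoScreen is validated under OECD Test Guideline 458, while MDA-kb2 is readily available but also responds to glucocorticoids. If the natural promoter matters, or you need a quicker fix, transfect one large batch and freeze aliquots.
2. Bank assay-ready cells at one passage and reserve a single lot of stripped serum.
3. Repeat the DHT curve and challenge near the EC80. Your 1 nM may be saturating and hide weak antagonists or, with a natural promoter such as PSA, sit low on a steep curve where small dosing errors change induction considerably. This varies between cells and labs, so check with half-log steps up to 100 nM. R1881 is useful if DHT is being metabolised.
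4. Replace the dual reagent with a firefly-only glow reagent, and test it at half volume. Add an inexpensive viability readout such as resazurin, because toxicity mimics antagonism.
5. Once Z′ consistently exceeds 0.5, move to 384-well plates if throughput warrants it, starting with 5,000 to 10,000 cells in 40 µL and constant DMSO at 0.1 to 0.5%.

Include DHT-only and full-inhibition controls on every plate, and track the bicalutamide or enzalutamide IC50. Before switching, compare your reference antagonists in both formats over three runs. Confirm hits at high DHT, which should shift competitive antagonists to the right.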